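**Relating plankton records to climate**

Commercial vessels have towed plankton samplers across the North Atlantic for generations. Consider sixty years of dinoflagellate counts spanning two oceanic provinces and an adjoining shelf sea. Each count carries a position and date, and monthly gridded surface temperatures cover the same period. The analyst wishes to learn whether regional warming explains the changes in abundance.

Fit the same temperature model to the sampled locations and to the full regional grid before interpreting any counts. Adjusting for latitude and month is insufficient, because routes can also move along east–west gradients. The resulting bias, roughly the gradient multiplied by the yearly drift in position, can equal or exceed warming of a hundredth or two of a degree per year. Expect flat or negative sampled trends in the North Atlantic Drift and sub-Arctic. Shelf samples are more likely to follow their province.

Treat each province separately.

1. Draw two datasets from one temperature product: all cells and months, and those actually sampled. Bin and weight the latter as you do the counts. If large areas are icebound or remote from any route, narrow both the region and your claims.

2. Fit to each: temperature = month effect + a × centered latitude + b × year + error.

3. Compare the estimates of b and their intervals. Examine monthly means separately, since consistently cold samples can have the correct trend, while samples with a realistic seasonal cycle can have the wrong one.

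4. If the slopes differ, divide each sampled temperature into the long-term mean for its cell and calendar month, and the remaining anomaly. Refit both. Any trend in the first comes entirely from sampling, while the second estimates local warming. Plot longitude against year, even if abundance shows no longitudinal pattern, and repeat the fit on consistently sampled cells.

5. If disagreement persists, restrict the biological conclusions to the sampled locations. Attribution to regional warming needs further evidence, because the ships may have entered different communities.

Support for these expectations is narrow, and route drift is an unconfirmed explanation, so treat step 4 as a suggested diagnostic. Elsewhere, routes moving into warmer water could overstate warming.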